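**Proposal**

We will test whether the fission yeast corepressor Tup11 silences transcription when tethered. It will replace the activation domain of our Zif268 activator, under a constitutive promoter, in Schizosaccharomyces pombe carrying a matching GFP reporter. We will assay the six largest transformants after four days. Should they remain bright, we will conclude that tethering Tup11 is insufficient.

**Review**

This samples the best growers after giving a silencer a recognition site short enough to recur throughout the genome. If chance binding turns off essential genes, the cells with a working construct are the ones that go missing.

Your largest colonies could thus be those with broken or unexpressed Zif268–Tup11, and you would dismiss a potent repressor.

Budding yeast tolerates Zif268 activators, but Zif268–Tup1 prevents pickable colonies even at moderate expression, probably by off-target repression. The same corepressor on TetR silences its reporter and leaves growth normal. Whether S. pombe behaves likewise needs checking.

Please build TetR–Tup11, with a nuclear localisation linker and four tet operators in the reporter. Compare colony number and size for both fusions against empty vector. Scarce or tiny colonies with Zif268 alone would support my concern. Interpret bright cells only from a normally growing transformation, after confirming that the fusion is intact and expressed.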